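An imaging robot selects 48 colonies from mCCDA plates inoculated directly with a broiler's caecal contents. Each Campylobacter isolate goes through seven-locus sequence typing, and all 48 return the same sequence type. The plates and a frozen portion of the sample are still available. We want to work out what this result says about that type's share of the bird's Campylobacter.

Let type i have caecal frequency pᵢ, probability gᵢ of growing, and probability dᵢ of then being pickable. Its expected share of picks is

fᵢ = pᵢgᵢdᵢ / Σ pⱼgⱼdⱼ.

The 95% limit, 1 − 0.05^(1/48) ≈ 6%, constrains only the other types' combined f. With d unknown, it bounds neither caecal nor culturable shares. Co-dominant types can grow unpicked while a type near one fifth supplies every isolate. More picks leave f unchanged.

Therefore, sequence porA amplicons deeply from a whole-plate sweep, bypassing d, and from the frozen sample, bypassing g too. Judge dominance from the latter, allowing for PCR bias.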